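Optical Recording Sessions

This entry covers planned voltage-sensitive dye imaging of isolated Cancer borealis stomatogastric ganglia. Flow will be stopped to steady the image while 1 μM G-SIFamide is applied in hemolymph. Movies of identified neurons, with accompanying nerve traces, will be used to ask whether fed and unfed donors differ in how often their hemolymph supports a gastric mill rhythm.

1. Book a new ganglion for every incubation of peptide in hemolymph. One exposure mostly stops the peptide from triggering this rhythm again, even after rinsing.
2. Draw the donor condition by lot, so preparation quality favors neither group.
3. Look for prolonged inferior cardiac bursts with pyloric breaks and coordinated lateral gastric, anterior median and dorsal gastric signals. Dorsal gastric bursting alone can outlast the rhythm.
4. Exclude repeat exposures even when pyloric cycling quickens, because suppressed ganglia do that too. Compare only first exposures across ganglia.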